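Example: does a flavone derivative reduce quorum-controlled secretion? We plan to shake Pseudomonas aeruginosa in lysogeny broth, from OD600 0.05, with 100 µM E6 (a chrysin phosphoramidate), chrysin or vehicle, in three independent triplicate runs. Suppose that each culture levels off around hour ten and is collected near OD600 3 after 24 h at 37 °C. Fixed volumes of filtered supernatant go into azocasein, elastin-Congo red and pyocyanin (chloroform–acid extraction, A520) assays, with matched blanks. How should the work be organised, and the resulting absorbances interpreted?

My first thought is that E6 could lower all three readings just by leaving fewer cells. To explain a halving of product, though, it would need to roughly halve the biomass or substantially shorten the time spent at high density. Here every culture levels off around hour ten and finishes near OD600 3, so each has about fourteen hours at a similar density. A difference of ten percent or so could hide in those figures, but a large growth defect could not, and I would set this explanation aside.

I also wonder about compound carried into the assays. Matched blanks remove its colour, but would not correct for direct inhibition of LasB, a zinc protease that contributes to both protein assays. Some phosphoramidates inhibit such enzymes, although the potent ones generally combine an anionic zinc-binding group with a peptide-like portion, so the name alone is weak grounds for expecting it. Adding each compound to vehicle supernatant at 100 µM would measure this cheaply. Protease inhibition would not explain a fall in extracted pyocyanin anyway.

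I would therefore run the experiment as planned, with equal solvent, culture volume and shaking, recording growth curves and reading the final OD on diluted samples. I would assay the same filtered supernatants for azocasein digestion at about 440 nm, elastin-Congo red release at about 495 nm and pyocyanin at 520 nm, keeping the enzyme reactions in their linear range. After subtracting blanks, I would express each value as a percentage of its run's vehicle and compare the three run means. Dividing by OD will change little. I would read lower absorbances as reduced protease activity, elastase activity and pyocyanin at comparable growth, with the chrysin arm showing whether the modification helps. A fall in all three would support reduced quorum-controlled secretion, without identifying the molecular target.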